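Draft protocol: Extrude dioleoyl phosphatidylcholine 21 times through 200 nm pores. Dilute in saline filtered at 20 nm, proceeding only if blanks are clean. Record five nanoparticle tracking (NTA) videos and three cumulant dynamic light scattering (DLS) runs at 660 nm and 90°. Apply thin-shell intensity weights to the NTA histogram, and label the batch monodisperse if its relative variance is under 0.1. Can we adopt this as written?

Comments: Dust in the diluent is the usual worry, but your filtration and blanks cover it. I am more concerned that sizes get unequal votes before their spread is judged. If both extremes get almost no vote, a varied population can pass as a narrow one. Your weights crest near 225 nm and disappear near 350 nm, which probably explains why converted relative variance runs about 40% below the DLS polydispersity index (PDI). You could label a batch monodisperse at a PDI near 0.2, and gain no better agreement between means.

Cross-check with the number-weighted distribution instead:

1. Fit the tracks by iterative maximum likelihood from a uniform start, until chi-squared for the mean squared displacement histogram changes by under 1%.
2. Divide each bin count by the total, applying no scattering weights.
3. Compare the mean with the cumulant diameter. It is usually equal or up to 20% lower.
4. Divide the variance by the squared mean and compare it with PDI. They usually differ by no more than 0.05.
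5. Record both across replicates, state their weightings, and assign the label from the pair.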